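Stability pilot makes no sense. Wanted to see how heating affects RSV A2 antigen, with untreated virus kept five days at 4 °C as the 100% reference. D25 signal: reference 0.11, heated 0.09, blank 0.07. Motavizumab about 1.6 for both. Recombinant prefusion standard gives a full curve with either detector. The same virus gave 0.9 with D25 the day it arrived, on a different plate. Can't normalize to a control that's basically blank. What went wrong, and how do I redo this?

Your reference most likely lost its prefusion F during the five days at 4 °C, leaving almost nothing for heating to remove. On A2, F refolds spontaneously and irreversibly, and much of the prefusion form can go in the first day. D25 needs that form, whereas motavizumab binds both, so the protein is still there. The standard curve shows the detector works. This run can't be rescued by normalizing.

Start again, ideally with virus harvested that day, about 60 hours after infection, and clarified cold without sonication. An aliquot kept at -80 °C will do if it still binds D25 well. First run it beside the old reference on one plate, since the 0.9 came from a separate run. Restored D25 signal confirms storage loss. If both are blank, suspect sonication, freeze-thaw damage or the coating step, which stabilized recombinant F tolerates better. Capturing with an antibody to a noncompeting site is gentler than direct coating.

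For the redo, split one preparation into equal aliquots, hold the reference on ice, and stagger the heating so everything finishes together. Try 0, 5, 15, 30 and 60 minutes at your chosen temperature, then chill and assay immediately on one plate. Use duplicate dilution series with both detectors, as 1.6 may be near saturation.

Subtract blanks, interpolate from the standard curves, and express the D25/motavizumab ratio relative to time zero. For a study lasting days, snap-freeze every time point, including zero, in the same sucrose buffer, after checking that D25 signal survives one thaw. Treat 4 °C storage as its own test condition. Fixing fresh virus (titrate around 0.05% formaldehyde) can give a longer-lasting plate control, but changes heat sensitivity, so keep your reference and heated samples unfixed.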